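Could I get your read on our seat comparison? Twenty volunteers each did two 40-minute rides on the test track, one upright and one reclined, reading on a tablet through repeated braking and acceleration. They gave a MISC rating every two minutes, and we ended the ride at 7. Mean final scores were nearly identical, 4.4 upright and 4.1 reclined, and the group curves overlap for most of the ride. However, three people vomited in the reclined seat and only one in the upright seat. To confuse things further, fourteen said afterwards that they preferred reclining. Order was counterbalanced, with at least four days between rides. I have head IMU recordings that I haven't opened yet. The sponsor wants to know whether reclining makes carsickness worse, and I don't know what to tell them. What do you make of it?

I'd tell the sponsor that this study hasn't shown that reclining makes carsickness worse, but can't rule it out. Three people vomiting against one is well within chance with twenty volunteers, though worth reporting. The preference for reclining may simply reflect comfort.

My main concern is that stopping at 7 hides differences. Someone who gets there at minute 10 has the same final score as someone who lasts 38 minutes, and if stopped riders drop out of your curves, the later points describe only the resistant people. Plot each person's two rides together, then compare who reached 6 (the first nausea rating) or 7, and when. Use a survival analysis that accounts for pairing, censoring at 40 minutes, and check for an order effect. Also report the paired score difference with its 95% confidence interval, which shows how large a penalty remains plausible.

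Next, look at the four vomiting episodes. Did the upright case also vomit reclined? That would suggest one very susceptible person. Jumps from 5 or 6 to vomiting suggest escalation between ratings. Under sustained motion, mild nausea can become vomiting within half a minute, so your rule could miss it in either seat. Vomiting well after the stop could implicate the drive back. Check whether these rides were scored as 7 or 10, since that alone could shift the difference by 0.3.

Then open the IMU files. Compare head pitch velocity and low-frequency acceleration in head coordinates around braking events, taking care over gravity, because reclining changes its projection onto the sensor axes. If people feel worse in whichever seat moves their head more, head support is a promising fix. Check that the driving and tablet position were comparable too, since reclining can change how much of the outside world people see.

If the interval is too wide for the sponsor's decision, size a follow-up from your paired variability. Stop at the first rating of 5 or higher and use time to that point as the primary outcome, with ratings every minute and any change reported immediately. Pilot this, as it may not prevent every episode. If you need nausea itself as the endpoint, stop at 6 and plan for vomiting in your consent and cleanup arrangements.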